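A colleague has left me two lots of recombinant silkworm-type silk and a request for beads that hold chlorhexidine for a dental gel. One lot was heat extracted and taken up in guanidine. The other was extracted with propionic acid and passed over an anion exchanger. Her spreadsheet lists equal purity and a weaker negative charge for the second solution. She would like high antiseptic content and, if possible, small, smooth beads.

Her two wishes may conflict, and the spreadsheet cannot rank the lots because charge order can reverse during assembly. A less negative acid stock, never exposed to guanidine, can form larger, porous beads about twice as negative as the heat route gives. With doxorubicin the benefit can be around two-thirds more cargo, although that is tentative and may not transfer to this silk or antiseptic.

I therefore want three sets of beads: one from each lot, and one from reprocessed acid stock. For the third, I will precipitate with 20% ammonium sulfate, dissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. That should remove the size and texture differences, but its effect on charge and loading is unknown.

Each stock goes into ten volumes of 2 M potassium phosphate at pH 8. After thorough washing, I will measure bead zeta potential in 10 mM NaCl, take electron micrographs, and soak 1 mg overnight in 1 ml of 25 µg/ml chlorhexidine. She can choose from the images and the micrograms removed per milligram.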